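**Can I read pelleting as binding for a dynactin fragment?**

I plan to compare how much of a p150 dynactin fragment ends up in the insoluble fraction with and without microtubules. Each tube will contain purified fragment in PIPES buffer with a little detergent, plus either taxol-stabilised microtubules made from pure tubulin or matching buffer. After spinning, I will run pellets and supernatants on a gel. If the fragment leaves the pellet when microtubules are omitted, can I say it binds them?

**Best answer:** Yes. Dynactin gives trouble in detergent-extracted U2OS cells, where nocodazole makes it rise in the residue even as tubulin falls, probably through relocation to the nuclear envelope. Your tubes contain only purified proteins, so there is no envelope or other cell structure to retain it.

For each tube, calculate pellet / (pellet + supernatant) from equivalent loadings. Subtract the value without microtubules, which accounts for fragment that sediments by itself. Report a reproducible microtubule-dependent excess as binding.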